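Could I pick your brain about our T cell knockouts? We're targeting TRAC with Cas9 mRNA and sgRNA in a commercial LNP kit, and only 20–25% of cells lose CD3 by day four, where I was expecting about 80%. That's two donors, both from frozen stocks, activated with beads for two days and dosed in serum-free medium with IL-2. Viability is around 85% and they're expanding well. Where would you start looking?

I'd start with ApoE. Many T cell LNPs rely on it for uptake through the LDL receptor, and serum-free medium generally lacks it. If you aren't adding it, try 1 µg/mL recombinant ApoE3 at dosing, or whatever the kit specifies.

Next I'd check activation and dose. Thawed cells can lag, so rest them overnight, confirm that most are CD25 positive after activation, and compare dosing at 48 and 72 hours. Try 1, 2 and 4 µg total RNA per million cells at about 0.5 million cells/mL, with 1:1 mRNA:sgRNA by mass. After that, suspect the cargo: use a validated, end-modified TRAC guide and fresh Cas9 mRNA.

One experiment should separate these. Run GFP and TRAC LNPs with and without ApoE, and electroporate the same editing RNAs alongside. Weak GFP at 24 hours even with ApoE points to activation or particle preparation. Poor editing by both routes points to the RNAs. If only the editing LNPs fail, check encapsulation with RiboGreen.

Day four can also slightly underestimate knockout, so remove the beads and restain your current cultures for CD3 and TCRαβ around day seven. If LNPs still fall short, Cas9 RNP electroporation routinely gives 80% or better at TRAC.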